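An antigen presentation assay is meant to tell you whether a T cell receptor recognises a protein. You feed the protein to dendritic cells and look for more stimulation than unfed cells give. With a self protein, a real receptor can fail that test, probably because the unfed cells are showing fragments of their own supply.

Now think of tadpoles kept without food so that we can measure how efficiently yolk becomes tissue. Look inside, and their guts may be full, possibly of microbes from the water. Nobody knows how much growth that buys. The biology is quite different, but in both cases giving nothing doesn't ensure that nothing is received.

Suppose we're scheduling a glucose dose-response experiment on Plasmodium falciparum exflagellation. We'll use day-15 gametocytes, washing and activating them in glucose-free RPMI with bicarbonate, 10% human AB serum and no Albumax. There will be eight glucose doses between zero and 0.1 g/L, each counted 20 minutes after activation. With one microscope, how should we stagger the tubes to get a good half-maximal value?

Our zero tube corresponds to the unfed cells and the unfed tadpole, and its unplanned meal is the serum. That delivers about 500 µM glucose, while the response saturates near 300. No timetable will find a midpoint when every tube is at the top, and we might decide that there is no requirement.

You'll want to throw out the serum, much as you would filter the tadpoles' water. Here you need a fact that neither comparison could give you. Without serum, exflagellation swings widely from one experiment to the next even in plenty of glucose, probably because something else in serum helps.

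So keep 0.1%, which is 10 µL in 10 mL, through all three washes and activation. You now have about 5 µM background against a midpoint near 100. Book your first sessions to confirm, in three cultures, full exflagellation with glucose and none without. Then stagger the tubes by the time one count takes, washing each briefly just before activation, because ATP falls substantially within about 20 minutes without glucose.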